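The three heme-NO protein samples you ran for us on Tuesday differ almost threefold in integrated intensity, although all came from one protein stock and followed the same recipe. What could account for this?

My best bet is unequal nitrosyl formation or loss before freezing, though I don't have Tuesday's spectra or run records, so measurement differences need checking too.

1. NO delivery or reduction may have varied, or air got in. Aging dithionite or donor often gives a trend with preparation order. A larger g = 6 signal in weak samples indicates ferric heme, while ferrous heme lacking NO is normally silent. Use fresh reagents, sealed vessels and timed incubations.
2. The cavity may have seen different amounts of sample. Compare tube bores, fill heights and positions, and look for gaps in the ice. Matched tubes filled beyond the active region fix this.
3. Acquisition conditions may have differed. Compare gain, scans, modulation, power and temperature. Quartering the power should halve an unsaturated signal.
4. The baseline may be distorting the double integrals. If line shapes and peak heights agree, subtract a blank and reintegrate over identical limits.

Check the files first, then rerun all three back to back without thawing. If the spread survives correction for tube geometry, thaw them anaerobically and compare optical spectra for heme concentration and nitrosyl fraction. For a repeat, nitrosylate one batch, confirm conversion optically, then split it and quantify against a copper EDTA standard.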